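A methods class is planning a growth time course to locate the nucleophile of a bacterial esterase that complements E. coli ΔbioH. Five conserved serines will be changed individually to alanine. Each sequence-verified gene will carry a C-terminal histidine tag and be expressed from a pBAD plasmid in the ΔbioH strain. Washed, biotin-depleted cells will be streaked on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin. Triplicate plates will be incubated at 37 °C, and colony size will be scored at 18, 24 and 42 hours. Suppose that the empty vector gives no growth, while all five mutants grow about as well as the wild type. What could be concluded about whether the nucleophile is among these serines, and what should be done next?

My first inclination is to say that the nucleophile lies elsewhere, since replacing it with alanine should cripple the enzyme. But I am scoring growth, so I need to consider whether a crippled enzyme could produce the same colonies.

Could the cells be living on stored or contaminating biotin? The empty vector's failure to grow rules that out. Sequence verification argues against incorrect constructs, and rare revertants would give scattered colonies rather than uniform growth. Cross-feeding from a neighbouring streak is also unlikely with avidin capturing released biotin.

What I cannot dismiss is how little activity the cells need. Biotin is required in trace amounts, while 0.02% arabinose in glycerol medium can drive strong expression from a multicopy plasmid. Losing the nucleophile usually reduces activity by orders of magnitude, but the remaining active site may still promote slow attack by water. Rare misincorporation of serine might also supply a little active enzyme. Either could satisfy the demand, and once biotin stops limiting growth, scoring at three times will not separate the strains.

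The nucleophile could indeed be an untested serine or another kind of residue, but that would give the same plates. I can therefore conclude only that none of the five serines is individually essential for complementation at this expression level. The nucleophile could still be among them.

Lowering induction might expose a difference, but it would also penalize mutants that are merely unstable. I would instead use the histidine tags to purify the wild type and all five mutants, then compare initial rates per amount of enzyme on an ester that the wild type hydrolyses well, such as a short-chain p-nitrophenyl ester. I would purify from the ΔbioH strain with fresh resin for each protein, since traces of active esterase could disguise an inactive mutant.

I expect one mutant to lose nearly all activity, most likely the one in a G-X-S-X-G motif if there is one, making that serine the strong candidate. I am fairly confident of this because the nucleophile should be conserved, though less sure what sustains that mutant's growth.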